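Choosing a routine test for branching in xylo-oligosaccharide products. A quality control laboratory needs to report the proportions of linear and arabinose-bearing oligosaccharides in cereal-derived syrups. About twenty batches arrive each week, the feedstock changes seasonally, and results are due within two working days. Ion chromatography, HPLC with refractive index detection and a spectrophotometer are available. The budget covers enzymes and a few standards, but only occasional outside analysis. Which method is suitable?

Use ion chromatography with pulsed amperometric detection, running each syrup before and after arabinofuranosidase treatment. The first run measures the linear oligosaccharides, while the second reveals the branched ones through their conversion to linear products. This needs few standards and copes with seasonal changes.

Calibrate with arabinose, xylose and xylobiose through xylohexaose, using a sodium acetate gradient in sodium hydroxide. Digest about 1 mg/mL carbohydrate overnight at pH 5 to 6 and 40 °C with a GH51 enzyme plus a GH43 active on doubly substituted xylose, starting near 1 U/mL each. Twenty batches means about forty injections weekly, plus controls, so the deadline is comfortable. Replacing GH51 with GH62 risks undercounting branches, because arabinoses on adjacent xyloses can resist it. This may not hold for every GH62, so check any replacement on a standard with adjacent arabinoses.

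Estimate the arabinose-bearing proportion as the molar increase in linear oligosaccharides divided by their total after digestion. Report released arabinose too, remembering that one molecule can carry several. Include an enzyme blank, a branched standard to confirm complete digestion and a linear standard to detect backbone cleavage. Branched and linear peaks can coelute, so validate against outside analysis initially and when the feedstock changes. Report resistant peaks separately.

If you lack amperometric detection, or the chains are mostly longer than your standards, use acid hydrolysis and refractive index HPLC. The arabinose to xylose ratio, corrected for free sugars, is a robust branching index, although it cannot give the proportion of branched molecules.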